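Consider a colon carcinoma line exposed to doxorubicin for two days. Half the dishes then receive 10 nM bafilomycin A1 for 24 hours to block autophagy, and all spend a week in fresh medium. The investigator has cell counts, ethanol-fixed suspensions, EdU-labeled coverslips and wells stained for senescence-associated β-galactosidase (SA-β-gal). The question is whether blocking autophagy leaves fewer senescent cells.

One arm received a lysosomal inhibitor, and SA-β-gal is a lysosomal enzyme. Staining can remain almost absent a week after bafilomycin is removed, although the cells stay large and rich in p21. Any definition requiring blue cells can therefore show false clearance.

Leave the stain out of the definition and measure DNA content, size and arrest. Stain the suspensions with propidium iodide and RNase, locate 2C using untreated cells, and divide single cells above 4C by all intact single cells. Report this fraction and its product with the dish count, since delayed diploid regrowth can raise the fraction alone. On the coverslips, count cells that are enlarged, p21-positive and negative after 24 hours of EdU, setting size and p21 cutoffs at the untreated 95th percentile. This also captures arrest at 2C or 4C.

The evidence rests mainly on one line and dose, so check that the score broadly matches SA-β-gal after doxorubicin alone. If only the stain collapses after bafilomycin, suspect interference. Follow regrowth before calling the arrest permanent.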